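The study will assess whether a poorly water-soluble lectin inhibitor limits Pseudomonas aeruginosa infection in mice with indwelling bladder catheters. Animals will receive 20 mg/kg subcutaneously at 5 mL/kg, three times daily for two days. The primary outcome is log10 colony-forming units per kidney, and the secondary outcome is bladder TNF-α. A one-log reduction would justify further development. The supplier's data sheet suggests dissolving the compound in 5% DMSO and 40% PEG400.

**Formulation.** The suggested solvent will not be used. PEG400 inhibits P. aeruginosa at that strength, and the blend can suppress tissue counts and cytokines from a remote site. A matched control would not restore the treatment effect thereby concealed.

Dry inhibitor will instead be dissolved at 4 mg/mL (20 mg/kg ÷ 5 mL/kg) in 10–20% w/v aqueous sulfobutylether-β-cyclodextrin, checked for pH and tonicity, sterile-filtered, and assayed for content and stability. A subcutaneous carboxymethylcellulose suspension is the fallback.

**Qualification.** Vehicle effects are not established for this model. Nutrient-matched growth curves will screen each excipient and the finished vehicle for slowing. Infected, catheterized mice will then receive vehicle or equal-volume saline on the full regimen. Acceptance requires that shifts in both outcomes be small relative to the anticipated drug effects, judged by confidence intervals rather than by a nonsignificant test.

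**Analysis.** The primary contrast will be inhibitor versus vehicle, with vehicle versus saline reported alongside it. Should DMSO or PEG prove indispensable, total exposure will be minimized and sample size recalculated for the reduced effect.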